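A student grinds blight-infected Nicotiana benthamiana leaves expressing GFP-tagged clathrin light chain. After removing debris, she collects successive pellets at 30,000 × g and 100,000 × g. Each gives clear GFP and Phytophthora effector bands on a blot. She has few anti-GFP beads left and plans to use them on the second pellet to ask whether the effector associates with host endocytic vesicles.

Her bands come from crude pellets, so they show only that the two proteins sediment at the same speed.

**1. Does her blot justify choosing the second pellet?**

No. Its effector could be in different particles from the clathrin, including vesicles released by the pathogen. Capture from this pellet tends to yield little effector despite a convincing input.

**2. Where should her beads go, and why?**

They should go first to the 30,000 × g pellet, prepared and resuspended without detergent. Although newly formed coated vesicles are tiny, plants shed the coat slowly. Larger endosomal compartments can thus bind the beads, which probably explains the better effector recovery at the lower speed.

**3. How can she verify the choice?**

The preference rests on limited, qualitative evidence, so she should capture both pellets from equal tissue amounts when supplies allow. She should compare eluted effector as a total and per unit of captured clathrin. Endosomal markers appear in both eluates and cannot decide it. A secreted control that never enters cells should appear in neither.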